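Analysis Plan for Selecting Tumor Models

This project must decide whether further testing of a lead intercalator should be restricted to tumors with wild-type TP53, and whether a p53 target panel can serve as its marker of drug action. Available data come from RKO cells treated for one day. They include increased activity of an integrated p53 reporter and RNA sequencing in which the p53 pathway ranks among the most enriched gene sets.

The customary analysis would treat enrichment as confirmation of the reporter and exclude TP53-mutant models. However, histone eviction can produce both signals without p53, so useful models could be discarded.

Selection will therefore await these steps.

1. We will repeat both measurements in parental cells and pooled knockout clones, verifying p53 loss after treatment. Doses will be closely spaced to catch narrow peaks.
2. Etoposide, which preserves nucleosomes, should activate the reporter only in parental cells. Aclarubicin should activate it in both.
3. Each genotype's signals will be checked against background, normalized to cell number, and reported as treated/vehicle and treated minus vehicle.
4. Persistent induction will prompt chromatin fractionation for histone loss, alongside γH2AX and comet assays.

Only transcripts whose induction disappears in the knockout will qualify as p53-specific markers. If induction persists, mutant models will remain eligible. Any exclusion will also require viability data from both genotypes, because transcription does not measure killing.

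Published findings on this effect are inconsistent, so the analyst should check the outcome in a second matched pair.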